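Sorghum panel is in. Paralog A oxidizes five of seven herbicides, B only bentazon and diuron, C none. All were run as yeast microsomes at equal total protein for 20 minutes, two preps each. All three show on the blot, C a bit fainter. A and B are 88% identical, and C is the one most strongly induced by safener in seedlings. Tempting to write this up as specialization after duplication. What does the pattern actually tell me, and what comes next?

The pattern shows that A has a broader detectable herbicide range than B under these conditions, but it doesn't yet show specialization. Equal total protein isn't equal active enzyme, and a blot also detects misfolded P450. B could simply be a weaker version of A, with only its best substrates above the detection limit. C's slightly fainter band is unlikely to explain a complete blank, but C could lack heme, have activity this assay misses or act on something you haven't tested. Safeners induce many genes, so induction doesn't establish herbicide metabolism.

I'd work in this order:

1. Run CO difference spectra and cytochrome c reductase assays on the existing preps. Active preps can lack a visible 450 nm peak, so if needed quantify a unique peptide against a labeled standard, which counts inactive protein too. If C has no peak, try cooler induction or expression in Nicotiana benthamiana.
2. Repeat the panel at equal P450, around 50 nM, with three independent preps and empty-vector and no-NADPH controls. Sample at 5, 10, 20 and 60 minutes, since A may already have plateaued by 20. Retest negatives with more enzyme and report product detection limits.
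3. Follow remaining negatives with 24-hour feeding of induced cultures beside empty-vector yeast, looking for products by LC-MS. Microsomes can miss turnover that cells reveal, even when active on other herbicides. This matters most for herbicides none of the three converts, which also need a known metabolizer as a control. Cells can miss activity too, probably through poor uptake, and don't give specific activities.
4. Compare catalytic efficiencies for A and B on bentazon, diuron and one or two substrates that only A converts. If B is lower by a similar factor throughout, it is just less active. Markedly different ratios, especially reversed preferences, or different products support divergent specificity.
5. If C is properly folded but negative in both formats, try more herbicides, the safener itself and extracts from treated seedlings.
6. Build a gene tree with other grasses, check synteny, and assay an unduplicated ortholog or reconstructed ancestor. A broad ancestor suggests B narrowed, while a narrow one suggests A broadened. The 88% identity can't settle this, since a few substitutions can change specificity.

If you need to write now, say that the paralogs differ in herbicide oxidation in yeast microsomes, with no activity detected for C. Steps 1 to 4 could justify functional divergence. Keep specialization as a hypothesis, particularly as herbicides are only proxies for whatever these enzymes evolved to handle.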